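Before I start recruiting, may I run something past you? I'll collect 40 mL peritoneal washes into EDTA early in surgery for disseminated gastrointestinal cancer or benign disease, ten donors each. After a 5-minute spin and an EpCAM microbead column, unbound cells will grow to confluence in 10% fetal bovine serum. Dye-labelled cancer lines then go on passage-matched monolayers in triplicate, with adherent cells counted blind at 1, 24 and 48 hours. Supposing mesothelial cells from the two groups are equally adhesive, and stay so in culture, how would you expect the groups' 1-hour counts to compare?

At one hour, your labelled cells will have had time to settle and attach but hardly any to divide, so the counts should reflect the surface they land on. Given equally adhesive mesothelium, a group difference would need something else in the monolayers.

Residual tumour cells are one candidate, since only the cancer group can contribute them. However, most gastrointestinal carcinomas express EpCAM, so your column should remove the bulk, and primary tumour cells that escape often establish poorly in ordinary serum medium. An EpCAM-low tumour could affect an occasional culture, but is unlikely to shift the whole group.

Fibroblasts and leukocytes also pass through the column. Lymphocytes leave with medium changes, and macrophages are diluted as the cultures expand. Fibroblasts can grow, but a wash samples the surface and should collect far fewer than digested tissue would. As a rough illustration, contaminants covering 5% of the area and binding twice as well would raise counts by only 5%, probably well within donor variation. A convincing false difference would need substantial overgrowth preferentially in one group. Checking morphology and staining a spare well for calretinin, cytokeratin and a carcinoma marker such as claudin-4 would reveal that.

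Under your supposition, I would expect the cancer and benign groups to give about the same 1-hour counts for each cancer line, with overlapping donor values and no systematic difference.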